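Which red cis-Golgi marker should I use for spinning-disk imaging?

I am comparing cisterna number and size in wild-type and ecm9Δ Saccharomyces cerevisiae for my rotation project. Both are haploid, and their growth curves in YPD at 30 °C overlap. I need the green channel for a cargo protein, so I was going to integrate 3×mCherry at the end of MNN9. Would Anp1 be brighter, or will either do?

I would use Yol107w instead. Ecm9 helps prenylate the SNARE Ykt6, and without it the Golgi holds less of most glycosyltransferases, including both of your candidates. Even with a tiny tag, you could mistake poorly labeled cisternae for missing ones. You may also never get the strain. Bulky tags probably weaken these enzymes slightly, which ecm9Δ seems unable to tolerate despite its healthy growth. Vrg4 is no escape, because it feeds them GDP-mannose.

Yol107w is a Golgi membrane protein that accepts C-terminal 3×EGFP in both backgrounds. A red version still needs checking for brightness, tolerability and cis specificity.

Tag both strains side by side, with SEC7 as a transformation control. Failure confined to your candidate in the mutant means you should try another protein. Check overlap with Anp1 in wild type, then compare with late Golgi Sec7 in both strains. Measure total and punctate signal before counting, and confirm that adding back ECM9 reverses any change.

This advice rests on one strain background, and lethality is only inferred. You can test it by tagging a heterozygous diploid and dissecting tetrads.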